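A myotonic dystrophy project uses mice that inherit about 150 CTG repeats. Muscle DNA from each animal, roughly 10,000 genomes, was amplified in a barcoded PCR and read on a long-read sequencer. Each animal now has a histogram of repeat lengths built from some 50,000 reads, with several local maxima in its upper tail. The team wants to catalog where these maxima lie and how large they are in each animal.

Each histogram results from two rounds of sampling. PCR first copies a fraction e of the N templates, and the sequencer then draws R reads from the products. For a small peak with share f, the relative variances approximately add:

CV² ≈ 1/(Nef) + 1/(Rf).

With f = 0.05 and R = 50,000, read sampling alone gives a coefficient of variation of 2%. If e were 0.02, template sampling would give about 32%, enough to reshape the tail. Deeper sequencing shrinks only the second term, and bootstrapping reads measures only that term. Because e is unknown, the first must be assessed by amplifying afresh.

Set up three to five separately barcoded PCRs from every animal's genomic DNA. Use a pilot of about eight to estimate the standard deviation s, and increase replication to (s/d)² if your desired standard error d requires it. Normalize the histograms, fit Gaussians, and match components between barcodes. Catalog mean positions and sizes with standard deviations and detection counts, flagging inconsistent maxima.

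The supporting evidence is sparse, comes from capillary traces, and leaves the cause unsettled, so use the pilot to check your own assay.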